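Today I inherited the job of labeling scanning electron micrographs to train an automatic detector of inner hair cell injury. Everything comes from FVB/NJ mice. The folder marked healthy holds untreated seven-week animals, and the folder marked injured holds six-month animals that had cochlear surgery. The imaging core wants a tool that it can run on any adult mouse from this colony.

With these folders, I could end up training an age detector. Uninjured FVB/NJ cuticular plates can become larger and knobbed by roughly four months, despite good hearing, and the software would learn to call that injury. I need unoperated six-month mice, photographed at matching locations and tilt, among my healthy examples. I'll leave uncertain bulges unlabeled until radial sections from those groups show whether the plates are solid or disrupted inside. Finally, I'll test on older controls withheld from training. If many get flagged, the tool is probably still reading age.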